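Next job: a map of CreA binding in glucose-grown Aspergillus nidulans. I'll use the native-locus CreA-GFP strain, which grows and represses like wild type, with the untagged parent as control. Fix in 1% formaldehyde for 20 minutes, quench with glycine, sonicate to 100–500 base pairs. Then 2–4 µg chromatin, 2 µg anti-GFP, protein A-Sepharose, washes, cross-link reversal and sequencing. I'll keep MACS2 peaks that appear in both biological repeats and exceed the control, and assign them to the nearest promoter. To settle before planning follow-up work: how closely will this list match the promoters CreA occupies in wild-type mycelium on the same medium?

The signal begins as CreA-GFP bound to DNA. Native-locus expression and normal repression argue against substantially altered binding, and glucose keeps CreA nuclear and active. Any GFP cleaved from the fusion would consume some antibody but carry no sequence preference. Fixation and shearing will lose some brief contacts, and requiring both repeats will drop marginal peaks. These losses should mainly affect weak sites, since a functional zinc-finger repressor should cross-link well at its main targets.

During immunoprecipitation, unbound DNA can travel with the beads, particularly from open, highly transcribed regions. The untagged parent shares that chromatin and antibody background, so it removes much of this. Incidental cross-linking of the fusion itself would survive the control, but should produce a minority of modest or broad signals, distinguishable from sharp promoter peaks over SYGGRG motifs.

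At the last step, a genuine peak can be credited to the wrong gene. The genome is compact and many genes share divergent upstream regions, so choosing the nearest promoter can omit a neighbour. Summits should be located to roughly 100 base pairs, however, so this confuses gene labels in shared regions without misplacing the binding.

The list should closely match the promoters that CreA substantially occupies in wild-type mycelium on glucose, with most disagreement among weak sites and divergent pairs. It is a sound basis for follow-up. Strong, motif-centred peaks deserve priority, both genes should be retained at shared promoters, and expression data will be needed to show which binding events cause repression.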